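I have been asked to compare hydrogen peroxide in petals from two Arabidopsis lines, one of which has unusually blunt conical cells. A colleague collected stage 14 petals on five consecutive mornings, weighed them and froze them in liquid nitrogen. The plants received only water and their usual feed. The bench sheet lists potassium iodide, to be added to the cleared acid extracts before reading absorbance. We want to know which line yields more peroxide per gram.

Iodide and petals together make me stop for a moment. When living buds receive KI for several days to remove H2O2, the mature petals can show a higher superoxide signal, so their phenotype cannot be assigned to peroxide loss alone. Results are mixed between labs, and anyone dosing buds should check by staining mock and treated petals for both species.

Here, though, the KI first meets the sample after freezing and acid extraction. The cells took their shapes without it, and no living tissue remains to respond. It is simply the detection reagent, which peroxide oxidizes to give yellow triiodide. I can run the ordinary assay.

1. I will grind each sample in ice-cold 0.1% trichloroacetic acid, using the same volume per milligram throughout.
2. I will centrifuge at 12,000 g for 15 minutes at 4 °C and keep the supernatants on ice.
3. I will prepare fresh H2O2 standards, including a zero, in the same acid.
4. I will mix one volume of extract or standard with one volume of 10 mM phosphate buffer at pH 7.0 and two volumes of 1 M KI. Each extract also gets a blank with water replacing the KI.
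5. I will keep all tubes in the dark for the same time, read them at 390 nm and subtract the blanks.
6. I will read concentrations from the standard curve, multiply by extraction volume and divide by fresh weight.
7. I will spike a portion of extract from each line with known peroxide to check recovery, since other plant compounds can interfere.

Then I will compare the lines across independent samples, treating collection day as a block. This use of KI gives me no reason to add a superoxide stain, and I will report the result as extractable peroxide per gram.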